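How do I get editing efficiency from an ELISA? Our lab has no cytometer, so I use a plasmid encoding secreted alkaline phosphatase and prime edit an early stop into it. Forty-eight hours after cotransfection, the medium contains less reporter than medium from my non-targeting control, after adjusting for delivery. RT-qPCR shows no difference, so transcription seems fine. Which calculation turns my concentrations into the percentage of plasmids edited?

**Best answer:** Extract DNA from the cells and deep-sequence across the site. Your percentage is 100 × reads with exactly the planned edit ÷ total aligned reads.

Converting concentrations tends to overshoot, whichever instrument measures them. Nickase targeting can itself reduce reporter protein with no edit and no fall in transcript, so your qPCR doesn't settle it.

To see how large that effect is for a secreted reporter, run matched wells containing your pegRNA and reverse-transcriptase-free Cas9 H840A. Background equals 1 − (nickase concentration ÷ non-targeting concentration), both adjusted for delivery. For now, describe your result only as reduced protein.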